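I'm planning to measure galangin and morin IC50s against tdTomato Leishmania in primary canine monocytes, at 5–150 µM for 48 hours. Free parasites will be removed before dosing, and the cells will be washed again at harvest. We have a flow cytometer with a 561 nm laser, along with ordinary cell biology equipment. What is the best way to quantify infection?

Best answer: People usually worry about leftover extracellular parasites, but you are already removing those. I'd think about loading cells with fluorescent molecules and then judging them by brightness. Whatever else responds at your wavelengths is recorded as the thing you're tracking. Chemists see this when S-nitrosoglutathione is destroyed by selenite and a thiol: secondary products absorb where it did, so a finished reaction looks stalled.

Your equivalent would be a cured cell, full of flavonol, landing in the infected gate and making the compound look weak.

In macrophage plate assays, these aglycones can obscure even tdTomato at tens of micromolar, probably through cell-associated compound, and washing and blanking may fail to remove the background. Your laser might excite them less, but that needs testing. Run treated, washed, uninfected monocytes at every concentration, and use cytometry only where they overlay the vehicle control. For the IC50s, prepare Giemsa-stained slides from the outset, count amastigotes in 200–500 cells per culture, and fit percentage infected multiplied by mean amastigotes per infected cell.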